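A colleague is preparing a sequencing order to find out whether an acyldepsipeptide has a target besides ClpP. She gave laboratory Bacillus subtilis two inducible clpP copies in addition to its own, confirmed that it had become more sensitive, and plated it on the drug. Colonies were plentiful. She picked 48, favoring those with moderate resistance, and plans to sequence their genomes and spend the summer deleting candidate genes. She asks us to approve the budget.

Hold the order, because these isolates are probably clpP mutants. Her plan assumes that all three copies must fail. However, ClpP is an oligomer, and an ordinary assembly-defective missense subunit can trap wild-type subunits in inactive complexes. One mutation can suffice, so the extra copies may not have lowered the resistance frequency at all. Greater sensitivity shows only that they work.

Moderate resistance does not point to a new target either. The drug induces the native promoter, which can swamp the added copies. A native mutation then tends to give high resistance, and a mutation in a weaker copy gives intermediate resistance.

She should first compare resistance frequencies with the parent, plating 10⁷ to 10⁸ cells from independent cultures. She should estimate each locus's share by immunoblotting both strains with and without inducer, each with and without drug. Next, she should group isolates by minimal inhibitory concentration and sequence each clpP copy and promoter separately.

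Approve genome sequencing only for isolates with every copy intact, and expect few or none. If the frequency matches the parent's, redesign the selection before committing the summer.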